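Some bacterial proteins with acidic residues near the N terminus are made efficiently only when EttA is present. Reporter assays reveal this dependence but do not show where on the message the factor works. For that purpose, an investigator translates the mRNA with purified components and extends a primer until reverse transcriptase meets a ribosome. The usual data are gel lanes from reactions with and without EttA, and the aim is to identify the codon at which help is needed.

Both lanes may be blank at a real rescue site, probably because ribosomes dissociate there. Therefore, include ATPase-deficient EttA-EQ2, which locks onto ribosomes. Although it holds some at initiation, others advance and can be captured at the motif. Run buffer, active EttA and EttA-EQ2, initially at 5 µM protein, on both the native template and one with the acidic residues replaced by asparagine or glutamine. Accept an internal band only if neutralisation removes it under the same treatment. Such a band, seen with mutant but not buffer, suggests an unstable complex without proving drop-off.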